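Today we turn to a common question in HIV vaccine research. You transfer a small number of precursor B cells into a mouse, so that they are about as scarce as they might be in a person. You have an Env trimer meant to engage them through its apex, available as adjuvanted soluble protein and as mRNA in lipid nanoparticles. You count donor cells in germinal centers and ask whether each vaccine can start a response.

Your training tells you to change one variable at a time, so you inject both into muscle. Here that instinct can cost you a good immunogen. Soluble apex trimer in Sigma adjuvant can be nearly silent intramuscularly, although the identical dose primes intraperitoneally. Perhaps the trimer loses its shape in muscle, but that remains untested.

So, a day after transfer, give 10 micrograms of adjuvanted protein intraperitoneally and look in the spleen. Give the mRNA in the thigh and look in the inguinal nodes. If you want matched routes, add intramuscular protein as a third group. Compare the donor share of germinal center B cells on day 13, confirming specificity with antigen and epitope-knockout probes. Distrust a negative until you have checked specific serum IgG and an intraperitoneal control with about a hundred precursors per million.

Remember that you are now comparing entire regimens. Remember also that this lesson rests on one trimer and one adjuvant in mice. Other formulations can work in muscle, so try both routes with anything new.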